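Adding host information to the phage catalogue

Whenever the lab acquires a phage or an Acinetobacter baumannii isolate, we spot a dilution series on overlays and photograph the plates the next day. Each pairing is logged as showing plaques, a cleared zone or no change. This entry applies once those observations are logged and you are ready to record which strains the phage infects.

Passage every pairing without discrete plaques in broth before entering it as a negative. Blank lawns, cleared zones and normal growth curves can all conceal replication.

1. Identify another strain on which the phage plaques countably, trying capsule-deficient mutants if necessary. Without this indicator, a negative result means nothing.
2. Combine 60 µl overnight culture, 6 ml LB and phage at about 10^4 PFU/ml, in triplicate. The small dose makes progeny easy to distinguish.
3. Add known-host, phage-only and bacteria-only tubes. These check phage activity, carryover, and prophages or inhibitors, respectively.
4. Shake at 37°C for three days, diluting 1:100 daily. This reduces unreplicated phage to an undetectable 1 PFU/ml or so.
5. Filter samples taken before transfers and at the finish, then titre on the indicator, since the test strain may hide progeny.
6. If controls pass, log sustained titres well above carryover as "replicates in liquid" and disappearance as "no infection detected". Retain the overlay score, because it describes different conditions.
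7. Repeat late or single-tube positives from original stock, as mutants could explain them.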